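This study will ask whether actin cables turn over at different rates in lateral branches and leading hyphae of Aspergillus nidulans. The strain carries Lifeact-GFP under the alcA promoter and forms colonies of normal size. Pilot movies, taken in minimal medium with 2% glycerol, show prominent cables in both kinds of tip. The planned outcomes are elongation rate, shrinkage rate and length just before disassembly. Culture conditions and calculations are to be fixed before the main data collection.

The pilot pairs alcA-driven Lifeact with glycerol, which yields enough probe to slow elongation around sixfold and triple cable length. Normal colonies do not exclude this, and it could mask differences between tips. Pilot movies will therefore be omitted.

Cultures will instead grow overnight at 28°C, and be filmed, in minimal medium containing 2% threonine and 0.01% glucose. The trace of repressor holds induced expression below the glycerol level. We will bracket that glucose concentration in our chambers, select the faintest trackable condition, and then fix inoculum, volume and incubation time.

Movies will last 45 s at 150 ms intervals. Each in-focus cable will contribute separate elongation and shrinkage rates, calculated as length change over duration, and its length before disassembly. Values will be averaged per tip before comparing tip types.

Leading hyphae should show 2–5 µm cables changing at about 0.4–0.6 µm/s. Sluggish meshes will prompt slightly more glucose. Because the recipe is lightly validated and some stabilization may persist, a separate alcA GFP-tropomyosin strain in 2% glycerol will provide the benchmark.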